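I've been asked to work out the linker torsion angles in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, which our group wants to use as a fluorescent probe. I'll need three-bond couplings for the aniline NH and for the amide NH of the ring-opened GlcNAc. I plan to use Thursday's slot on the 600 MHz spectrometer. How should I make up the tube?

I'll make it up at pH 9.4 and run it at 5 °C, with 1 mM sugar in 95% H2O/5% D2O. Habit would send me to pH 6, since I'd expect water exchange to erase an amide above 9. In this compound, though, the cold linker amide stays readable, and 9.4 is the best pH for getting both protons together. Their couplings can come straight from the 1D splittings. Before pooling these with any pH 6 restraints, I'll confirm that the carbon-bound proton shifts agree. Thursday's tube goes in at 9.4.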